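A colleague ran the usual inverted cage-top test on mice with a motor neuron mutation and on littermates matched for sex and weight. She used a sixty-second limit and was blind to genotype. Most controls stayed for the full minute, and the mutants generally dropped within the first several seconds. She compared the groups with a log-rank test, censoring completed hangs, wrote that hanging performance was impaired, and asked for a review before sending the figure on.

A hasty review demanding a harder test would add work that her claim does not need. Cage-top times mislead when impaired mice keep pace with controls by holding still, hooking their hind paws and wrapping their tails. In that case, even a well-powered null leaves a large deficit possible, and one should score posture and use a thin rod that requires lifting and traveling. Her mutants fell within seconds, so the grid has already exposed their impairment. The analysis handles the cutoff properly, and the figure can go ahead as written.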